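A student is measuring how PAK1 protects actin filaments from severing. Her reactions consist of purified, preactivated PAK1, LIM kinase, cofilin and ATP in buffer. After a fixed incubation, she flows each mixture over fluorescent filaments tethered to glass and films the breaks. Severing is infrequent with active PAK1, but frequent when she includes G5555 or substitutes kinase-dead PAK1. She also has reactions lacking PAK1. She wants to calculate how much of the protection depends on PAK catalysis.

The calculation follows from the chain of events behind each break. PAK phosphorylates and activates LIM kinase, which phosphorylates cofilin, and phosphorylated cofilin severs poorly. Less PAK activity therefore means more breaks.

In living fibroblasts, a second route may contribute. Inactive PAK appears to collect as a scaffold and stimulate PI3K, so drugs and kinase-dead mutants can agree through a shared gain of function. Findings vary among labs, and anyone moving into cells should check phospho-AKT and cortactin rings and try PI3K co-inhibition. These reactions, however, contain neither PI3K nor membrane lipids. That route cannot operate, and the standard comparison is sound.

1. Count the breaks, N, in a total starting filament length, L, during a short interval, t. Early on, the expected count is proportional to both length and time, so the severing rate is k = N/(L × t).
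2. Call the rate without PAK k₀ and the rate with active PAK k₁. Total protection is then k₀ − k₁. Confirm that this difference is well above the variation between replicates.
3. Call the rate with inhibited PAK k₂. The protection lost on blocking catalysis is k₂ − k₁.
4. Divide the loss by the total to obtain the catalytic fraction, f = (k₂ − k₁)/(k₀ − k₁). Repeat with the kinase-dead rate in place of k₂.
5. Run the normal biochemical controls. Match solvent and protein concentrations, confirm that cofilin phosphorylation falls, and check that the drug does not directly affect activated LIM kinase or severing by cofilin alone.
6. Estimate uncertainty from independently assembled reactions, because filaments in one chamber share the same mixture.

If f is near one for both drug and mutant, inactive PAK protects no better than absent PAK. She can then conclude that protection in this reconstituted system requires PAK catalysis.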